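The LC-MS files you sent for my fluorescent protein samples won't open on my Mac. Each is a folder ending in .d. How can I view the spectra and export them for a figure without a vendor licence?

The easiest route is to have the files converted to mzML, an open format you can read on a Mac. The .d folders are Agilent or Bruker raw datasets, so it's normal that they won't open directly.

Reply with the sample names and ask us for mzML files, plus text exports of the deconvoluted spectra if these were intact protein runs. To do it yourself:

- Convert on any Windows PC using MSConvert, part of the free ProteoWizard package, which includes the vendor readers. Copy each whole .d folder, choose mzML and leave peak picking off to preserve the profile data.
- View the files on your Mac in TOPPView, part of OpenMS, and find your protein's elution peak.
- For intact masses, average the scans across that peak and deconvolute in the free program UniDec, most easily on the same Windows PC. Start with m/z 600 to 2,000, a mass range of 10 to 80 kDa and 1 Da sampling.
- Export the spectrum as text, plot it in Python, R or Excel, and save it as a PDF so it stays sharp.

When labelling the figure, allow for the chromophore. GFP-type maturation removes about 20 Da and DsRed-type about 22 Da, while bound biliverdin adds about 583 Da. Loss of the starting methionine removes 131 Da.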